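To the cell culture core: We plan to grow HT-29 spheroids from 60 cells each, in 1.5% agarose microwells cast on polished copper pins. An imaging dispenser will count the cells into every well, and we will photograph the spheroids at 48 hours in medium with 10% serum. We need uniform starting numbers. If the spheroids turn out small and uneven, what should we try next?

Most people would blame uneven dispensing, but your instrument counts what each well receives.

What goes uncounted is the journey afterwards, along a soft surface that has been pulled away from a hard one. Separation can tear such a surface, and small objects lodge in the tears whether or not they can stick to the material. In your plates, any cells caught on the way down would be missing from the spheroid, while the rest could still form a convincing ball. You would record 60 founders where there were fewer, and might mistake differences between walls for differences in growth.

Demolding can roughen agarose enough to hold back roughly 10–50% of the cells, most of which are still there three days later. That range is preliminary, so don't correct by it, but treat 60 as an upper bound until you have seen clear walls. Further polishing or coating of the pins is unlikely to help.

Send us spare wells from each casting batch, seeded with fluorescently labeled cells. We will image them from rim to bottom at your starting time and subtract the cells outside each aggregate from the dispenser's count. If losses are large or variable, try shaping the wells with air. Put 100 µL of 1.5% agarose at 40 °C in each well of a 96-well plate, and center a flat-tipped needle of 260 µm bore 3 mm above it. Blow filtered 25 °C air at about 10 L/min for 30 seconds, then repeat the imaging with freshly seeded cells.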